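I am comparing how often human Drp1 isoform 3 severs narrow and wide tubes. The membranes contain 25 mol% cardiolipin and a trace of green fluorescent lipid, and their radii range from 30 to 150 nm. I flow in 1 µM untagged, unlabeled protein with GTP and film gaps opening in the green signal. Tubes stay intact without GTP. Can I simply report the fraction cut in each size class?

Yes, that analysis suits your experiment. Fluorescence becomes a concern when the label is on Drp1 itself. Cysteine dyes or GFP can damage its binding and lipid-stimulated GTPase activity, and unlabeled protein mixed in can conceal the damage by doing the cutting. Your fluorophore is on a lipid and all your Drp1 is unmodified, so there is no protein probe to validate.

Group the tubes by their radius before protein arrived. Choose one observation period for all movies, and count a tube as cut when a persistent gap opens. Divide the number cut by the starting number in each group. Longer tubes offer more places to cut, so compare similar lengths. Report the variation between independent preparations, and show your control without GTP alongside. Your cardiolipin content and radii are both within the range that supports fission without adaptors.

Labs have had mixed results with fluorescent Drp1, so check any such probe alone if you add one later. You can score the present movies as they are.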